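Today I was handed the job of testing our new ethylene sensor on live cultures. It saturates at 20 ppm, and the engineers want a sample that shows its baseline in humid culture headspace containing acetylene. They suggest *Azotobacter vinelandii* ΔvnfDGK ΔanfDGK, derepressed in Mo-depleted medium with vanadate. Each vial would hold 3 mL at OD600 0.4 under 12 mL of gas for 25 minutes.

I should expect that culture to saturate the sensor. It can match its parent's ethylene output and roughly 0.6% ethane fraction, because it accumulates NifDK that may use the vanadium cofactor. Assuming 1.8 nmol/min/mL at OD600 1, ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL gives about 110. I will use cell-free medium with acetylene for the baseline and dilute the mutant's headspace tenfold. Support for this estimate is slim, so I will check one vial by gas chromatography first.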